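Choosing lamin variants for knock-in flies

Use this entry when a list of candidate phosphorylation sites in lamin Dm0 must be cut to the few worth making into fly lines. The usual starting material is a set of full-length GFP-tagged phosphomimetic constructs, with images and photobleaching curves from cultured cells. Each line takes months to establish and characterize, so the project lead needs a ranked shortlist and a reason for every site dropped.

Do not drop a site because its full-length construct looks normal. Dm0 is farnesylated, and membrane attachment can keep a poorly assembling variant both at the rim and apparently immobile. Ranking on those readouts alone could discard the most interesting site.

1. Pair every construct, including wild type, with a copy whose CaaX cysteine is changed to serine. This matters most, because it removes the bias shared by imaging and bleaching.
2. Use one cell line and similar expression, and compare variants with wild type of the same anchor status. Otherwise, weaker rim targeting from anchor loss will be blamed on the variant.
3. Score roughly 200 cells per construct at both 24 and 48 hours to allow for slow nuclear entry. Record cells as nuclear or cytoplasmic when at least 75% of the fluorescence is there, and the rest as mixed.
4. Collect separate rim, nucleoplasmic and cytoplasmic recovery curves, since these pools behave differently. Free GFP provides the mobile reference. The mobile fraction equals (plateau − postbleach)/(prebleach − postbleach), and diffusion is approximately w²/(4t) for circular bleach radius w and half-time t.
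5. Test assembly away from membranes and endogenous lamins, either of which can conceal a fault. Leave purified protein at 0.1 mg/ml in physiological buffer for one hour and centrifuge for 20 minutes at 12,000 g. Compare solubility with wild type and a known nonpolymerizing mutant. A pellet does not prove that filaments formed.
6. Shortlist variants abnormal in either background, favoring those with altered solubility. Flag defects seen only without farnesylation, because the anchor may compensate in the fly too.
7. Rank variants normal throughout last. Mark any tested only with intact CaaX as unresolved.

Support for this masking is narrow, and its frequency is unknown. The paired constructs show whether it affects your candidates.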